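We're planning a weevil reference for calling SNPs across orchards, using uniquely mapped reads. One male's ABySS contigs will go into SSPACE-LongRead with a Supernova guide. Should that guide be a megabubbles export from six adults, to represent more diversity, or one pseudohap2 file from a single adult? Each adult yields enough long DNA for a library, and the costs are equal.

DNA supply usually drives this choice, but one of your animals is enough. Think instead about how often each guide spells out the same locus. A scaffolder that borrows sequence can hand a guide's repetitions on to perfectly clean contigs.

Megabubbles includes both phased haplotypes, and pooling probably adds to the redundancy. Expect many or most complete BUSCOs to end up falsely duplicated. Reads would then fit two places and fail your uniqueness filter, or sort by allele between the copies. Either way you'd lose real SNPs, and the orchards would look less diverse.

Take the single adult and one pseudo-haplotype. Before relying on it, look for surviving allelic copies, which show as duplicated BUSCOs, stretches at half depth, and length beyond that animal's k-mer estimate. If you find them, apply Purge Haplotigs and repeat the checks before you scaffold.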